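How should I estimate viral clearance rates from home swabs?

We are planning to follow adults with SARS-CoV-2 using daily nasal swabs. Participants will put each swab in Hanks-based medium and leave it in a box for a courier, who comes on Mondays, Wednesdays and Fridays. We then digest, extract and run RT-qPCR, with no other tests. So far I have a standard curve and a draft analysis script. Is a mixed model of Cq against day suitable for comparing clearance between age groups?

The model is reasonable if it handles nondetects, but fix the tubes first. Your swabs will spend unequal times with active nasal RNases, so decay could masquerade as clearance. At ideal efficiency, fold loss is 2^ΔCq, making 3.3 cycles a tenfold error. Digestion on arrival cannot recover that RNA.

Send out tubes that already contain proteinase K, at 0.4 mg/mL in 1 mL of nuclease-free water. The diluted enzyme keeps for about two weeks at room temperature, so resupply fortnightly. Once a swab is inside, its viral RNA should last three days unrefrigerated. Heat returned tubes unopened for 30 minutes at 37°C and 30 minutes at 75°C, then extract. Consider them infectious until you have validated that heating.

Support for this is limited, and any sensitivity advantage over later digestion is unmeasured. Before enrolling, hold virus-spiked nasal fluid in fresh and aged tubes for zero, one and three days at your worst expected temperature, and compare paired patient swabs. If Cq stays level with waiting time, you can fit your slopes with more confidence.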